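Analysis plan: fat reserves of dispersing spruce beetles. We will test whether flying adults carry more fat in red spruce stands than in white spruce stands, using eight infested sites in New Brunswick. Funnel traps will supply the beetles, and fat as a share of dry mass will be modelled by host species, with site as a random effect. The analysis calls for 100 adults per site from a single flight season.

Reaching that sample size depends heavily on bait. The customary Atlantic lure would sacrifice roughly three-quarters or more of the obtainable beetles under either host. The alternative below catches severalfold more, with much less *Thanasimus dubius* bycatch. We do not assume that it matches the local pheromone, as it could be generally more attractive. Any sites added outside New Brunswick will require a lure comparison before switching. All eight present sites will receive racemic MCOL and racemic seudenol, each releasing 2 to 4 mg/day, plus spruce terpenes releasing 120 to 130 mg/day (all at 25°C), and no frontalin.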